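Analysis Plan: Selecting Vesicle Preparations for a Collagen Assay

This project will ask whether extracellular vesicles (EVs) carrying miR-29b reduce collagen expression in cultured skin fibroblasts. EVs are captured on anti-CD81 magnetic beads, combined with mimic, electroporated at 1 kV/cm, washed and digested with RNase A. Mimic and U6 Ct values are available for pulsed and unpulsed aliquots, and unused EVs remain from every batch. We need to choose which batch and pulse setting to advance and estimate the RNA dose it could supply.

Ranking batches by total mimic would be conventional, but it would count RNA that clings to the beads through cleanup. That background overstates dose and compresses pulsed-to-unpulsed ratios toward one. We will therefore repeat the loading before selecting anything.

Washed EV-beads, in half the final buffer volume, will first receive 25 µg/mL poly(A) for 5 minutes at room temperature. The remaining buffer and mimic, at 10 ng/µL final, will follow. We will compare 0, 1 and 3 kV/cm, since the customary field may load less than the higher one. Cleanup and storage will be identical throughout.

Candidates will be ranked by E_mimic^ΔCt_mimic / E_U6^ΔCt_U6, where E is per-cycle amplification and ΔCt is unpulsed minus pulsed. Because support for these settings is narrow, advancement requires that blocking reduce the unpulsed signal, enrichment grow with field, and detergent plus nuclease remove the protected cargo.

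Provisional dose will be pulsed minus unpulsed copies in blocked samples, read from a standard curve at equal EV input. Elution and functional delivery are untested and will need separate validation before the collagen experiment.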